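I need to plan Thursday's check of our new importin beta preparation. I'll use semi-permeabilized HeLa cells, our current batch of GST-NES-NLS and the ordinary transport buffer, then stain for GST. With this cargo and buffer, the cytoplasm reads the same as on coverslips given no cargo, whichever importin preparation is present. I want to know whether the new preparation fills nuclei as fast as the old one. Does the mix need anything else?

The addition I'd consider is 0.01% Triton X-100. It earns its place when cytoplasmic staining obscures an immunostained GST cargo in these cells. It lowers that background, probably by reducing non-specific sticking, and the nuclei still take up cargo and keep antibodies out.

But my cytoplasm is already at the no-cargo level. Whatever causes that background when it does occur, I have none worth removing, so neither Triton nor 1% BSA has anything to improve. I also care about speed, and I couldn't simply assume that a detergent leaves transport rates alone.

So the job needs only a fair comparison. I'll match the concentrations of the two importin preparations, dispense everything else from one master mix, and fix paired coverslips at several times, including early ones before the nuclei fill. One coverslip will get no importin beta and another no cargo. I'll stain them together, permeabilizing after fixation as usual so that the antibody reaches nuclear GST, and image them at one exposure.

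I'm going ahead with the ordinary detergent-free transport buffer.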